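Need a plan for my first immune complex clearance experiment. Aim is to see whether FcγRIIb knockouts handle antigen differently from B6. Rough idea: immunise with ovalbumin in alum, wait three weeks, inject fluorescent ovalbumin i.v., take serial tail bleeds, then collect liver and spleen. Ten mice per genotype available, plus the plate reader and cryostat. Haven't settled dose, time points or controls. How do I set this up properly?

I'd use preformed complexes in naive mice, because FcγRIIb knockouts make more antibody after immunisation, confounding clearance.

1. Per mouse, incubate 20 µg Alexa 647 ovalbumin with 80 µg polyclonal anti-ovalbumin IgG for 30 minutes at 37°C. Use one batch for both genotypes.
2. Per genotype, use two for a pilot, five for complexes and three for ovalbumin with irrelevant IgG. Watch for anaphylaxis, especially in knockouts.
3. Collect 10 µl blood beforehand and at 2, 5, 15, 30 and 60 minutes.
4. Perfuse, freeze liver and spleen in OCT, and stain for macrophages and sinusoidal endothelium.
5. Read plasma against standards in plasma, then compare areas under the curve.

If you need active immunisation, measure titres and IgG subclasses first and pilot a lower challenge dose with your vet, since anaphylaxis can be fatal. Matched titres can hide subclass differences that alter clearance, so confirm any gap with preformed complexes in naive mice before crediting the receptor.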